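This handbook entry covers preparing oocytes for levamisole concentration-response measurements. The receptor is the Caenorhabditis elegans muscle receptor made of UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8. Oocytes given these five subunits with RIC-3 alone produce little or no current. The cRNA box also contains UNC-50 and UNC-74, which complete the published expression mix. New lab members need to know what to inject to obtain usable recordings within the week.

1. Check which receptor you have. Pooling untested helpers can conceal the rescue of a silent homomer, which is why such candidates are added to RIC-3 individually. This receptor is a heteromer with an established helper set, so no screen is needed.
2. Combine all five subunit cRNAs with RIC-3, UNC-50 and UNC-74 at the published amounts. Robust expression depends on all three helpers, and splitting them would waste oocytes on incomplete mixes.
3. Inject the whole experimental group from one tube, and set aside some uninjected oocytes. A common mix keeps the ratios constant, while the uninjected cells reveal background responses.
4. Test with 100 µM acetylcholine after about three days. This confirms expression before you spend time on a full curve.
5. Apply the levamisole series with washes between applications, and normalize to each oocyte's acetylcholine response. This corrects for differences in expression between cells.
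6. If currents are poor, check RNA integrity and oocyte health, then repeat with the complete mix. One degraded transcript can be enough to spoil expression.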